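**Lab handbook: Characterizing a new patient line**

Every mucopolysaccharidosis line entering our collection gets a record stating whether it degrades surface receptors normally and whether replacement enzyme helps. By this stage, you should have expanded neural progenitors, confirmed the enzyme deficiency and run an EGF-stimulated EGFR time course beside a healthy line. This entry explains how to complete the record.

1. **Differentiate the cells into neurons.** Include healthy, patient and enzyme-treated patient cultures. Progenitors can lack a defect that appears after differentiation.
2. **Measure the coxsackievirus and adenovirus receptor (CAR) alongside EGFR.** This choice matters most. Clearance of raft-dependent CAR can fail, and recover with enzyme, while EGFR looks normal throughout.
3. **Bind ligands separately at 200 ng/mL for 15 minutes at 4°C.** Use EGF for EGFR and recombinant canine adenovirus type 2 fiber knob for CAR. Cold holds back uptake.
4. **Switch to ligand-free medium at 37°C.** Warming synchronizes entry. Harvest EGFR at 0, 0.5, 4 and 24 hours, and CAR at 0, 0.5 and 2 hours. Adjust these starting conditions until healthy neurons show clear loss.
5. **Blot and calculate 100 × (receptor/actin) ÷ (baseline receptor/actin).** This corrects for loading and starting abundance.
6. **Record disease and enzyme effects for each receptor.** Persistence of just one indicates a cargo-selective endolysosomal defect. Support for this pattern is limited and comes from MPS VII, so test each line directly.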